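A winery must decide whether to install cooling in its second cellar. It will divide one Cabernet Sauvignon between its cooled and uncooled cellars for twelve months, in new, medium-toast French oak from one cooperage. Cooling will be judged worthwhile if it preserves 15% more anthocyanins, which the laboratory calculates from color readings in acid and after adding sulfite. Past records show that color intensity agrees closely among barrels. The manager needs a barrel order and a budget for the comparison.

The budget depends on the between-barrel coefficient of variation (CV) of the anthocyanin result itself. The color records are a poor guide. Once about half the pigment has polymerized, subtracting scaled sulfite-resistant color from total pigment color leaves a small remainder that magnifies changes in either reading. Its CV can reach 30–50% within one cooperage, about ten times that of color intensity.

To detect a difference of d percent with 80% power at 5% significance, use n = 2 × (2.8 × CV/d)² barrels per treatment. A planning CV of 37% demands about 96 per cellar. A handful could easily miss the benefit, and repeated assays cannot replace barrels.

Before ordering, sample individual barrels of a similar year-old wine. Run the present assay alongside liquid chromatography (HPLC) or the pH-differential assay on the same samples. These alternatives can give CVs of 3–10%, which would cut the order to fewer than ten barrels per cellar. The evidence is thin and the gap unexplained, so budget from your own pilot CV. After aging, recalculate each cellar's CV and report the confidence interval achieved.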